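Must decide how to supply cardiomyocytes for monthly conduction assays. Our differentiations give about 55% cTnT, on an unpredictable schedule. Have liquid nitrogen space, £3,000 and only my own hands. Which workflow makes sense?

I would make a frozen bank of your own lactate-purified cells and thaw from it monthly, which separates assay dates from differentiation luck.

1. Size the bank first. At about 250,000 viable cells per cm², six 48-well monolayers need roughly 1.5 million cells. Allowing for thaw losses and repeats, bank 40 to 50 million for a year, ideally from three differentiations.
2. From around day 12, select for four days in glucose-free medium with 4 mM lactate, then allow two or three days of recovery. Aim for at least 85% cTnT, since variable non-myocyte content changes velocity.
3. Freeze around day 20 in CryoStor CS10 at 3 to 4 million per vial, cooling at 1°C per minute, and transfer to nitrogen the next day.
4. Test one vial per batch for recovery and uniform conduction. Do this on the first batch before scaling up.
5. Thaw onto Matrigel with 10 µM Y-27632 for 24 hours, and assay on a fixed day, 10 to 14 days later. Overlap batches whenever you switch.

Spend the money on media, matrix and flow reagents, keeping about £500 for failed runs. If lactate costs too many cells, try magnetic depletion of non-myocytes. If you skip purification, harvest on days 12 to 18, since unpurified cells dissociated after about day 20 may not rebuild a uniformly conducting sheet. Commercial cells are better if you need only two or three assays, but a year's supply would probably exceed your budget.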